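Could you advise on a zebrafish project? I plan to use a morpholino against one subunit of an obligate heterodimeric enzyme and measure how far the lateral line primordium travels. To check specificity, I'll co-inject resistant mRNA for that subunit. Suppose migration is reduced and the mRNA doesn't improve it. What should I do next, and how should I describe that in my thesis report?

Add embryos receiving mRNAs for both subunits, alongside each mRNA singly, and inject the partner and the pair without morpholino as controls. In mouse cortex, a specific ADAT3 knockdown is corrected only when ADAT2 accompanies the replacement ADAT3. Your enzyme may behave similarly, or may assemble well with its native partner.

You could safely write, "The targeted subunit alone did not restore migration." Writing "the defect is off-target" or "the partner was limiting" would go beyond that result. Run the paired injection before making any claim about specificity.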